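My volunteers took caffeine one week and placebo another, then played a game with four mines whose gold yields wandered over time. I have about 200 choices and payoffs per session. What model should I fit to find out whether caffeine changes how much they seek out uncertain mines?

Model repetition with a decaying trace of all past choices, letting caffeine shift both its weight ρ and its rate α. Starting from zero each session, update every mine by H_i ← H_i + α(1[i chosen] − H_i). A last-choice bonus mistakes older repetition for uncertainty avoidance, which can hide a drug effect.

Fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where μ is the Kalman mean and U counts distinct alternatives tried since i. Estimate hierarchical shifts on β, ρ, logit α and your target, φ. Evidence for masking is thin, so compare against α = 1.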